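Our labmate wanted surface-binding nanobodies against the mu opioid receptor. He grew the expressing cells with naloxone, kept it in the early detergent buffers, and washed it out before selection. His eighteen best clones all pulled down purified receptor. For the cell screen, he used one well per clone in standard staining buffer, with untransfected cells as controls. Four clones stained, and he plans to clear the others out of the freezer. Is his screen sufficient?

Put naloxone back on the cells and retest every clone beside a vehicle well. Some nanobodies grip the receptor and its bound drug together, and washing before selection does not rule them out. His screen would have missed them all. Naltrexone cannot stand in, because even a small substituent change can destroy binding.

If space permits, he should add an agonist and two or more dissimilar antagonists, since an unfamiliar ligand is occasionally the partner.

Cells get 30 minutes at 4°C in 10 µM ligand, followed by an equal volume of nanobody, giving 250 nM for an hour. Occupancy, L/(L + Kd) at ligand concentration L, should stay near 99% through washing, secondary staining, and reading, which usually takes 5 µM. His untransfected controls need matching ligands, and he should gate on a separate receptor tag. Fivefold over background in any well earns a titration with and without drug.

Nobody can predict how many will return. Even the persistent negatives should stay in the freezer until he has stained permeabilized cells.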